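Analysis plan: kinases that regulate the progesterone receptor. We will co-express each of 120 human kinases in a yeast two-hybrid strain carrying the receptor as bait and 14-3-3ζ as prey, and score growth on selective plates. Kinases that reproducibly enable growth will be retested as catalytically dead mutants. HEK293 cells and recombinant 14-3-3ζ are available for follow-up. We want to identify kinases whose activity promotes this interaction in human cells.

Hits whose dead mutants support growth will be retained as undetermined. Such growth shows only that the yeast reporter does not need normal kinase activity, so excluding them can lose real candidates. Dead PAK5, for example, supports growth with estrogen receptor α and 14-3-3β, yet on overexpression in HEK293 cells only active PAK5 raises that receptor's phosphorylation and pull-down. Whether our pair behaves similarly is uncertain, so we will classify hits as follows.

1. We will express progesterone receptor in HEK293 cells with active kinase, dead kinase at a matched level, or no added kinase.
2. We will immunoprecipitate the receptor and divide its phosphoprotein stain signal by its total protein stain signal.
3. Separately, we will measure how much receptor immobilized 14-3-3ζ pulls down from each lysate.

Increases specific to active kinase will identify a candidate, without establishing direct phosphorylation. Hits that require activity in yeast and do not detectably bind 14-3-3ζ will be tested first. All other reproducible hits will remain listed until their mammalian comparison is complete.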